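A cell biologist would naturally assume that inhibiting the nutrient-sensing kinase mTORC1 mimics starvation. Yet in HeLa cells, starvation draws the AP-5 protein complex onto lysosomes, while inhibitors drive it off. Starvation releases the kinase from lysosomes, whereas the drugs leave it parked there, possibly blocking shared anchors.

My other reading concerns fly embryos, whose roaming blood cells supply collagen that helps the nerve cord shorten. Immobilising them damages the cord more than eliminating them, probably because they pile collagen up in the head. The mechanisms differ, but in each case something put out of action still affects its surroundings.

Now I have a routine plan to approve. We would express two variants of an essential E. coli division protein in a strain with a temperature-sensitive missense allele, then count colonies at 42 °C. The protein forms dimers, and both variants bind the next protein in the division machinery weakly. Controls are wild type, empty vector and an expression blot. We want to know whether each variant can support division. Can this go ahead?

Heating, like the drug, may stop a protein without clearing it away. The host's copy could sit on the partner much as the kinase may sit on its anchors. Wild type would compete successfully while the variants lost, and I would exaggerate their defects, just as stranded blood cells exaggerate the need for those cells. None of our controls would reveal this.

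Dimerisation adds a possibility that neither reading predicts. Mixed dimers with the resident might let a variant pass that couldn't sustain life alone. Labs report errors in both directions, so I need to find out whether either applies.

I'll add a host with a repressible chromosomal copy and verify depletion on a blot that tells the two products apart. The same plasmids will go into both hosts at 42 °C. Improvement after depletion would suggest competition, and deterioration would suggest masking. Either way, I'll judge the variants with the resident gone.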